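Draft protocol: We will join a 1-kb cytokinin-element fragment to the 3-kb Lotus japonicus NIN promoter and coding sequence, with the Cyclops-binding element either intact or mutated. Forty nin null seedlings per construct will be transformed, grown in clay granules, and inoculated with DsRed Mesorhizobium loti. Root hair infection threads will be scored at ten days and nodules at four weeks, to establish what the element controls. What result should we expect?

Comments: The design adds a deliberate mutation to a gene that has already been cut down. Two handicaps together can halt a process that tolerates either alone, and the whole failure then gets attributed to the deliberate one.

Here the unacknowledged handicap is the short enhancer. Expect the intact construct to give threads on most root systems, which will look reassuring, but infected nodules on fewer than half. Expect the mutated one to give neither threads nor nodules. You would infer that organogenesis needs the element, yet the same mutation permits nodules when the fragment is 5 kb. Additional binding sites or better spacing may explain the difference. I would revise as follows.

1. Amplify about 5 kb, made up of the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream, and build both constructs on it.
2. Compare the intact version with wild type for each process, as a fraction of transgenic root systems.
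3. Count all nodules and fluorescent, infected nodules separately, and confirm by sectioning. With the mutation, expect root hair threads to be lost and nodule formation to remain.
4. Limit the infection claim to the transgene, because deleting the native element reduces threads without abolishing them.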